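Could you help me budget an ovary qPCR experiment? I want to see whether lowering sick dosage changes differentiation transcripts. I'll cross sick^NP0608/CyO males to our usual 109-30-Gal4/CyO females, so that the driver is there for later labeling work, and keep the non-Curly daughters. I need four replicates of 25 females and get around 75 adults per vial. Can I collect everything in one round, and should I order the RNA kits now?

Your driver is itself an insertion in *sickie* (*sick*), the gene you are trying to reduce. It fails to complement the lethal NP0608 allele, so the daughters you regard as simple heterozygotes would be mutant on both chromosomes. Eight vials would supply 100 females at the textbook one third, but you should expect about zero at any scale. Wait on the kits.

For the dosage question, cross sick^NP0608/CyO to wild type and collect the non-Curly daughters, comparing them with background-matched wild-type females. For depletion in the labeled cells, combine 109-30-Gal4 with *sick* RNAi and temperature-sensitive Gal80, then warm the adults. Treat controls identically and give them the same driver, since it may have a dosage effect of its own.

Pilot whichever cross you choose and measure the usable fraction f. Your 100 females will take about 200/(75f) vials.

No progeny counts accompanied the complementation result, so occasional escapers cannot be excluded. You can check with two vials: no straight wings among 150 adults would put them below roughly 2%, with 95% confidence.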